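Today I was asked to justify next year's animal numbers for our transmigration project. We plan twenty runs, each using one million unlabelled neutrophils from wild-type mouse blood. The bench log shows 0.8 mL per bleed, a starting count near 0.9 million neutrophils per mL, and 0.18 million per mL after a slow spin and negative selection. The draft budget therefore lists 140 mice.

Four fifths of our neutrophils vanish during isolation. Bound platelets often cause such losses in mouse blood, and our spin leaves them attached. I will check CD41 on Ly6G-positive cells and, if it is common, seek approval to deplete platelets with anti-GPIbα, about 2 µg/g intravenously, the day before bleeding. That might halve our order or better. The benefit is poorly established, so I need isotype controls to confirm higher recovery with unchanged activation and transmigration. Then I will budget each run as one million ÷ (measured yield × 0.8 mL), rounded up.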